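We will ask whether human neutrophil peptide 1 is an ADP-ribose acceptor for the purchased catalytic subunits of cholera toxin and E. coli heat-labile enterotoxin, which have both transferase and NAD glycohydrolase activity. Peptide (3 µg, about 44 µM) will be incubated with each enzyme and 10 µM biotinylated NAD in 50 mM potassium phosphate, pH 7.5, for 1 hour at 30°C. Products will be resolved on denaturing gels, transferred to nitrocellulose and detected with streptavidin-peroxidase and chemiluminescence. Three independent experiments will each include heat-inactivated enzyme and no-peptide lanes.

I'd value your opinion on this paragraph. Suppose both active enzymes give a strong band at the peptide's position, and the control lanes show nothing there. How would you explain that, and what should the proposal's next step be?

Let's start with the amounts. Three micrograms is about 0.9 nmol of peptide, so we have roughly 20 µl containing 200 pmol of biotinylated NAD. At most, about a quarter of the peptide could receive one label. These enzymes bind NAD weakly, with Km values around millimolar, so we are far below saturation and unlikely to exhaust it. Even 1% transfer gives us 2 pmol, plenty for a strong band.

Now we draw the competing route. Glycohydrolase activity releases biotinylated ADP-ribose, which could attach to the peptide chemically. Heat inactivation abolishes both routes, so that control cannot separate them. But free ADP-ribose cannot exceed 10 µM and will probably be much lower, while the peptide has no lysines or free thiols, leaving its amino terminus and four arginines. If we allow a rough glycation rate constant of 0.001 per molar per second, even complete hydrolysis gives only about 30 fmol in an hour. Realistic hydrolysis gives us a few femtomoles or less, a poor explanation for a strong band.

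Could the cationic peptide simply hold on to NAD or streptavidin? We would see that with inactivated enzyme too, and that lane is blank. The no-peptide lane likewise excludes a labelled enzyme fragment.

We should therefore read the band as enzyme-catalysed ADP-ribosylation of the peptide, most likely on arginine. Next we map the site by mass spectrometry using ordinary NAD, looking for 541 Da additions, and confirm it with arginine-to-lysine peptide variants. A free ADP-ribose incubation can run alongside as inexpensive confirmation.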